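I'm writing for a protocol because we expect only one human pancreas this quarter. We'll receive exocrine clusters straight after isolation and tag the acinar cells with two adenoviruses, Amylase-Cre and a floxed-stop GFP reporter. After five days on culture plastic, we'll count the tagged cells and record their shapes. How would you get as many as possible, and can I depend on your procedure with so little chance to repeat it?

Put the clusters and viruses together at 4°C overnight. This is the choice that matters most, because the same night at the standard 37°C gives you fewer tagged cells after plating.

Start on the day of isolation. Estimate the cell number and add each adenovirus at a multiplicity of infection of 100. The volume of each stock is 100 times the cell number, divided by its titre in infectious units per millilitre. Give a separate portion the reporter alone, and refrigerate everything.

Next morning, wash the clusters and seed them directly into tissue culture plates. Grow them at 37°C for five days, since hardly any GFP appears without rewarming. Then inspect the reporter-only well. Green cells there indicate a leak that you must resolve before tracing. If it is dark, count GFP-positive cells as a fraction of all cells and record their shapes, which you should expect to be duct-like.

Don't shorten the exposure or insert a period in suspension. After only three hours with virus, cold gives less GFP than warm at the end of five days in warm suspension, and comes out ahead only after later plating. A benefit from overnight cold isn't established for cells that stay suspended.

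Can you depend on it? Yes, the advantage is established for fresh human exocrine clusters with this pair, this dose and warm plating, which is exactly your case. That doesn't guarantee a particular yield from your donor, and most cells will remain unlabelled. Budget for a little less than one cell in three.

The less certain part is the explanation. Chilling may keep the Amylase promoter active for longer, or it may improve delivery of the viruses. The procedure holds under either account, so commit this preparation to a night at 4°C and plate it warm the following morning.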